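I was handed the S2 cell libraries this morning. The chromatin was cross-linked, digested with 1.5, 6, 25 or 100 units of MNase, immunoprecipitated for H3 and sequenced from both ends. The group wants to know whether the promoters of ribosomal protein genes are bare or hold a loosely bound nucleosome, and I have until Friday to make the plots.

These reads come from DNA that survived the enzyme while still attached to histone. Even 1.5 units cuts inside a fragile nucleosome, so its pieces miss a nucleosome-sized window and are swamped in an all-size track. Either plot would make an occupied promoter look bare.

I'll therefore take only fragments under 140 bp from the lightest digest and express coverage per million of those short fragments. I'll scale the other digests the same way, each separately. My evidence will be a short-fragment peak inside the promoter trough that fades toward 100 units.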